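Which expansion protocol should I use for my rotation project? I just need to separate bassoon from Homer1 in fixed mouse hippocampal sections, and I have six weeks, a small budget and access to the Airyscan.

Use standard 4× proExM, staining before expansion. Bassoon and Homer1 sit roughly 150 nm apart, which becomes about 600 nm, easily resolved on the Airyscan.

Stain 40 to 50 µm sections using Alexa 488 and 568 secondaries, avoiding Alexa 647, which survives polymerization poorly. Anchor overnight in 0.1 mg/ml AcX, infiltrate with gelling solution for 30 minutes at 4°C, and polymerize for two hours at 37°C. Digest overnight in 8 U/ml proteinase K at room temperature, then expand in water.

Mount on poly-L-lysine glass to stop drift and measure side-on synapses. Image each section beforehand to get its expansion factor.

Twofold expansion should also suffice and avoids signal loss from digestion. Anchor for one hour in 0.033 mg/ml AcX, use 2.7 M acrylamide, 0.2 M sodium acrylate and 0.2 mg/ml bis in PBS with the usual initiators, then go straight from polymerization to three one-hour washes in pure water. Undigested brain cracks in some recipes, so check one section first.

If signal is weak, extend the primaries to two or three days. Magnify with post-expansion staining is the fallback if epitope access remains limiting, though it takes more optimization.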